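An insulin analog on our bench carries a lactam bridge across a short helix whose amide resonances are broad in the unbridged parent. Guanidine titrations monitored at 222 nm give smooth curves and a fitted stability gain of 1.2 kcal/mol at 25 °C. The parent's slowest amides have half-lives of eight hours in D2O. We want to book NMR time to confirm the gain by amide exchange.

Ellipticity sums all helices, whereas the slowest amides exchange only when the last structure opens. Bridging a loose helix can therefore shift the titration while scarcely changing the core.

1. Confirm that the bridged helix is poorly protected in the parent, as its broad lines suggest. If so, treat exp(ΔΔG/RT), about eightfold, as a likely ceiling and expect a core ratio near one.

2. Sample both proteins on one schedule, densely from 2 to 24 hours, with a few later points in case slowing is large. Aim for 5% rate precision, which resolves a difference of about 30%.

3. Take early one-dimensional spectra before the two-dimensional series, because larger effects are likeliest at fast amides near the bridge.

4. Calculate PF = k_intrinsic/k_observed and, if closing outpaces chemical exchange (EX2), ΔΔG = RT ln(PF_variant/PF_parent). Only the most protected amides measure global stability, so list the others separately.

5. Match conditions between methods and check for dimers, which also affect protection.

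6. Test any shortfall by looking for sharper lines and slower proteolysis near the bridge, because evidence for this explanation is limited.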